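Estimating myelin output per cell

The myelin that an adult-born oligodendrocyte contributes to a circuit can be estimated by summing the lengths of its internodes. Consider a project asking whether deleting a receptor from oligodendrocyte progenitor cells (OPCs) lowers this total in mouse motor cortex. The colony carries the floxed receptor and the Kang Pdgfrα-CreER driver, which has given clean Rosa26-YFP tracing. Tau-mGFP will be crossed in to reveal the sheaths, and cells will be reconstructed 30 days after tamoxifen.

Labeling specificity belongs to the driver and reporter together. With Tau-mGFP, the Kang driver can spread GFP throughout the CNS, even after one tamoxifen dose, leaving no separable cells to reconstruct. Use the less efficient Rivers Pdgfrα-CreERT2 driver instead. Because the evidence is limited, pilot it at days 7 and 30 with vehicle and Cre-negative controls. Some OPCs will be labeled too, so check that their labeled fraction matches between genotypes, then measure only PDGFRα-negative cells bearing internodes. Confirm effects on oligodendrocyte production using Kang mice without Tau-mGFP, counting EdU-positive, CC1-positive cells.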